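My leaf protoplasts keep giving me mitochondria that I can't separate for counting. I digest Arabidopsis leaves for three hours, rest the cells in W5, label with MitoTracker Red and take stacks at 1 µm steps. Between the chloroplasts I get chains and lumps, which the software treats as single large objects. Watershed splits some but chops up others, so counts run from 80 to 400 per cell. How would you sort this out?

Start with the stacks, because 1 µm steps are too coarse to separate objects about 0.5 µm wide, and watershed cannot recover the missing detail. Use a high-NA water lens, roughly 0.3 µm steps, 80 to 100 nm pixels and no saturation. Collect about 580 to 630 nm to limit chlorophyll signal.

Movement also smears mitochondria into chains, so settle the cells on poly-L-lysine under a spacer and scan quickly. If a short time series shows movement between slices, try fixing in 2 to 4% formaldehyde with 0.4 M mannitol, provided your dye is the fixable CMXRos. Compare with live cells first.

Some clumping is probably real, since chloroplasts crowd the mitochondria and isolation stresses them. Keep the resting time constant, use 50 to 100 nM dye and skip damaged cells. If intact leaf cells look much better separated, shorten the digestion. MitoTracker Red itself can make mitochondria look longer, so if chains persist, compare stained and mock-stained protoplasts from a mitochondrial GFP line in the GFP channel, and count with GFP alone if they differ.

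Deconvolve, subtract background and run a 3D watershed seeded from intensity peaks about 0.5 µm apart or more. Tune it against blind manual counts in five to ten cells, then freeze the settings. Plot counts against cell size too, since a few hundred is plausible and some of your range will be biological.

If the lumps remain inseparable, report mitochondrial volume per cell volume, which does not depend on splitting them.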